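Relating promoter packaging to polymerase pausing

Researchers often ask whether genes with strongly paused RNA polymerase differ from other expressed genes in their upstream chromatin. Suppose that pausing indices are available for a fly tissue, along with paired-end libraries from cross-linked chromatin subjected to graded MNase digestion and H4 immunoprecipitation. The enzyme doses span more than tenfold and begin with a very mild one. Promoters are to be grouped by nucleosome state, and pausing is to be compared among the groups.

A quick grouping from standard nucleosome maps would label promoters bearing fragile nucleosomes as empty, and could credit their pausing behavior to an absence of histones. The mildest digest has already cut these particles below nucleosome length, and in all-size coverage their fragments are overwhelmed by intact neighbors.

Build the groups from that digest's fragments under 140 bp, normalized per million fragments of that class alone. Retain peaks supported by five or more fragments that either avoid ordinary nucleosomes or show at least a fourfold normalized excess over the 140–200 bp class. Process each stronger digest's short fragments the same way, fit log2(signal + pseudocount) against log2(dose), and remove the slopes' GC trend. Strongly negative slopes identify fragile particles.

Now classify the 200 bp upstream of each start site as carrying a fragile particle, an ordinary nucleosome or nothing detected, and compare pausing among all three groups. The last group may still contain particles missed through low depth, and any association concerns population averages rather than absolute occupancy.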